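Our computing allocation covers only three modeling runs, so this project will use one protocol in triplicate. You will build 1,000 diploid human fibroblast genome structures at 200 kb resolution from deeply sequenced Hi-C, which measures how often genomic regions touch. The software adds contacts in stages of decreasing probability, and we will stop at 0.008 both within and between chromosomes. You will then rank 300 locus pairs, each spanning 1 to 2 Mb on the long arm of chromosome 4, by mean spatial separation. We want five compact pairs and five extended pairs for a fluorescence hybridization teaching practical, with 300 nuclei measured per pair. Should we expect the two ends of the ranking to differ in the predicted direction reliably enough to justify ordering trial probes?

At 200 kb resolution, loci 1 to 2 Mb apart are five to ten beads apart, enough for the model to distinguish a pair within a compact domain from one straddling boundaries. Does stopping at 0.008 discard the relevant information? That corresponds to contacts in about eight of 1,000 structures. Contacts at this short range are generally more frequent, and the intervening beads are constrained too. Omitting rarer contacts, especially between chromosomes, should affect nuclear positioning much more than this local ordering.

Could the extremes just be sampling noise? Each run supplies 2,000 copies of chromosome 4, so if distances vary by half their mean, the standard error is around one percent. Picking from 300 pairs will exaggerate the extremes slightly, but is unlikely to reverse them. Triplicates will expose unstable optimization, although they share any bias in the protocol. A general error in compaction would mostly change the distances while preserving their order.

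Genomic separation alone might generate much of the ranking, with compact pairs near 1 Mb and extended pairs near 2 Mb. With distance growing as roughly the cube root to square root of length, that gives a difference of about 25 to 40 percent. This would complicate a claim about special folding, but here it helps produce the contrast the class needs.

Finally, hybridization and student measurements could blur a real difference. Taking a generous spread of 400 nm, 300 nuclei give a standard error near 23 nm per pair, or 33 nm for a difference between two pairs. I would expect the extremes to differ by one or a few hundred nanometers. Localization error compresses that gap somewhat, but averaging five pairs at each end leaves a comfortable margin.

Yes, the two groups are very likely to differ in the predicted direction, even if an individual pair falls out of order. Run the triplicate protocol as planned and order the trial probes.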